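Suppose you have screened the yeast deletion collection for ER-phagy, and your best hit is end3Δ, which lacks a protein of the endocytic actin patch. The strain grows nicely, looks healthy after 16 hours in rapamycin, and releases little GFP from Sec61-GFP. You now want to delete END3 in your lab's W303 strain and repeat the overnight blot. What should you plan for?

A hasty blot would mistake death for blocked ER-phagy, because fresh end3Δ cells die extensively overnight in rapamycin. This mutant should be sick, so your healthy stock probably carries a suppressor. Spot it beside its parent and fresh knockouts at 25°C and 37°C. Lost temperature sensitivity suggests suppression without proving it. Check survival, but plan on auxin degrons for End3 and Pan1. Give 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours against vehicle and degron-free controls.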